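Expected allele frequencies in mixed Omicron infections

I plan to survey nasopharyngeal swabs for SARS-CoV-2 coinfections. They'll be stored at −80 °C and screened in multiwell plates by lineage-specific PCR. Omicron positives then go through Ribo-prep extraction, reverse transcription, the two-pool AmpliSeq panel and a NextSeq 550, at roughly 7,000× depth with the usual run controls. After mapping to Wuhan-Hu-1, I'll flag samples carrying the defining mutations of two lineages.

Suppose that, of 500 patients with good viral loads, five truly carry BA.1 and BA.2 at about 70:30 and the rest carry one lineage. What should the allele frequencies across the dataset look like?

A true mixture starts on the swab at about 70:30. Freezing, extraction and reverse transcription lose some RNA, but have little reason to favour either of two nearly identical genomes. With good viral loads, enough templates survive to preserve the ratio.

During plate handling, material could pass between wells. To imitate these coinfections, however, a neighbour of the other lineage would have to supply roughly a third of the recipient's templates. At similar loads that means gross mixing, and a transfer of one part in a thousand would need a donor several hundred times richer. That is mainly a hazard for weak samples. Here, carryover and index misassignment should usually add only traces, with run controls revealing widespread trouble.

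Amplification is where one lineage can be left behind. A lineage-specific mutation under a primer can suppress that lineage's copy of the amplicon, pushing local frequencies far from 70:30. This is likely at a few sites, but most of the many distinguishing mutations lie in unaffected amplicons, so their median should hold. Mapping can similarly distort counts near insertions and deletions. At 7,000× depth, read sampling contributes only about half a percentage point, so amplification will dominate the scatter.

The roughly 495 single infections should therefore show their own lineage's mutations near 100% and the other's near zero, with low-level noise and occasional isolated within-host variants or artefacts. The five coinfections should stand apart, with shared Omicron mutations near 100%, BA.1-specific mutations around 70% and BA.2-specific mutations around 30% across the genome, apart from a few outlying amplicons. Flagging should require this complementary pattern at many sites, above a rough floor of 5%, and re-extraction from the original swab would provide sensible confirmation.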